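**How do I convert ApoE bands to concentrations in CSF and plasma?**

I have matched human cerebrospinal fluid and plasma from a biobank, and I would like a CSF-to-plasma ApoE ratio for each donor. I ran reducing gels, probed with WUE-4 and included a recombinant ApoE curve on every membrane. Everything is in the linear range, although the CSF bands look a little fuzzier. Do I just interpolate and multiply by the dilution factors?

**Best answer**

That could make your ratios too low. ApoE is generally more heavily sialylated in CSF than in plasma, and WUE-4 gives less signal for sialylated forms, even on a denaturing gel. Your curve tells you only how the antibody responds to the recombinant protein.

Go back to material that has never seen SDS and set up four tubes per donor: CSF and diluted plasma, each with and without broad-specificity neuraminidase. Keep the buffer identical, try an hour at 37°C, and run all four on one membrane. The slower bands should drop into a faster band, and a longer incubation should make no further difference. Check that the enzyme by itself gives no band and that your samples still fall on the curve.

Now total the ApoE bands per lane, interpolate the **digested** values, apply your dilution factors and divide CSF by plasma.

The detection problem has been described in liver cell cultures, so I cannot tell you its size in these fluids. Work out digested / mock for each. If the two agree after complete digestion, your original ratio stands.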